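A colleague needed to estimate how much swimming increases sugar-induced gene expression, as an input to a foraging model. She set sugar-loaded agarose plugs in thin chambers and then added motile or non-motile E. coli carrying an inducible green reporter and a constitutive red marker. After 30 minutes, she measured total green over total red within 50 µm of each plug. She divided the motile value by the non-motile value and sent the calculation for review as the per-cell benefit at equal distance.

Non-motile cells added around a set plug can be almost entirely missing from the zone beside it. Their green-to-red value there may therefore describe background, and the model would inherit a benefit calculated against cells that were not present. An unflushed liquid layer is the probable cause, although that explanation has not been tested.

She should first plot red cell counts in bands of 10 µm or less from the visible gel edge, expecting a gap and then a plateau. The half-plateau distance estimates the gap's width. She should discard bands with too few cells and compare background-corrected, per-cell ratios only at distances that both strains occupy. Closer in, these images cannot supply her parameter.

For a reference near the source, she needs a swimming mutant that lacks the relevant chemoreceptor but retains sugar uptake and both reporters, imaged at the same time. That comparison measures the benefit of sensing, and the model should label it accordingly. An immediate gap when non-motile cells are loaded around a sugar-free plug would support a loading effect.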